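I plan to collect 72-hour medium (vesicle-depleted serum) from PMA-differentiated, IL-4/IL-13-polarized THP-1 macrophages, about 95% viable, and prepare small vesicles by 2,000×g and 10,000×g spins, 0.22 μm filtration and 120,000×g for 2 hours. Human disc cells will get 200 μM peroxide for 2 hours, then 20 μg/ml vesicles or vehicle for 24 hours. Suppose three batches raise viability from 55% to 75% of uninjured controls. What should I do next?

Let's start with what this isolation assumes. Differential centrifugation works best on medium from healthy cultured cells, where most small membrane particles have been released by intact cells. Could our macrophages instead be supplying fragments of endoplasmic reticulum? Small fragments would pass the filter and pellet, but we have adherent, 95% viable cells, no homogenization, and two clearing spins. Debris would have to be abundant or unusually potent to explain a 20-point gain, and neither is likely here. A calnexin blot will check it during routine characterization.

The method also assumes that the medium contributes little activity of its own. Depleted serum still leaves some protein and lipoprotein in the pellet, and we have added PMA and cytokines upstream. However, discarding the supernatant removes nearly all of the soluble material, and a PBS wash reduces it further. Since we add the vesicles after the peroxide, carried-over catalase cannot explain the result by intercepting the insult, provided we change the medium first. Carryover therefore deserves a control, but it is not the likeliest explanation.

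So we can take three consistent batches as good initial evidence that this vesicle preparation improves recovery, and move on to confirming what is active. We should characterize those batches by particle sizing, electron microscopy and blots for CD63, CD81, TSG101 and calnexin, with cell lysate alongside. Then we can run a dose series, say 5 to 40 μg/ml, against vesicle-depleted conditioned medium and a mock pellet from cell-free medium containing the same additives, and check that activity follows the vesicle fractions on size exclusion. Adding annexin V staining, cell counts and vesicle-treated uninjured cells will tell us whether the gain reflects less death or more growth. If that holds, we can compare vesicles from unpolarized macrophages and examine matrix markers such as aggrecan, collagen II and MMP13 before pursuing cargo.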